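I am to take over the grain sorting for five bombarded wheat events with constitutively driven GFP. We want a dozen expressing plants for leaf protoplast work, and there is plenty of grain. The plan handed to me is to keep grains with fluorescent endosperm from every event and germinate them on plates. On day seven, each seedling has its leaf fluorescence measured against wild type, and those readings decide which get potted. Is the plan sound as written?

What could go wrong with sorting this way? In bombarded wheat, a grain can glow in the endosperm and still give a dark seedling, and occasionally a whole event behaves like that. It would hurt us if I took the grain score as proof of leaf expression, or cut down to one event on the strength of it.

But the day-seven readings decide what gets potted, and they cover every seedling I keep. A dark plant will be caught there, at the cost of a little plate space. All five events reach that stage too, so one poor event cannot be advanced unnoticed.

That leaves my sort with the modest job of filling the plates with carriers. It can do that, since endosperm and embryo normally inherit the same inserts. I might discard the odd expressing embryo inside a dark grain, but with plenty of grain and only a dozen plants needed, I can afford it.

A separate trial germination would just duplicate day seven. The plan is sound, and I will sort on endosperm as written.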